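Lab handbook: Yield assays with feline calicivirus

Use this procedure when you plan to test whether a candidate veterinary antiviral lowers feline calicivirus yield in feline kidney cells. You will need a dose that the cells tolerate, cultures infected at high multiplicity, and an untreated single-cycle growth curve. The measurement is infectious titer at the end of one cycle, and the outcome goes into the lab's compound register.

1. Dose one set of cultures just after adsorption, and another midway through your curve's exponential rise. Continuous exposure alone can mislead: with enterovirus D68 in H1HeLa cells, 20 mM ammonium chloride leaves yield normal if present from the end of adsorption, but sharply lowers titer if started mid-rise. Whether calicivirus assays share this behavior is not established.
2. Keep the same dose on until one shared harvest, so the sets are comparable.
3. Compare each with drug-free cultures given matching medium changes, to account for handling.
4. Register "no reduction" only after testing both schedules, and name them.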